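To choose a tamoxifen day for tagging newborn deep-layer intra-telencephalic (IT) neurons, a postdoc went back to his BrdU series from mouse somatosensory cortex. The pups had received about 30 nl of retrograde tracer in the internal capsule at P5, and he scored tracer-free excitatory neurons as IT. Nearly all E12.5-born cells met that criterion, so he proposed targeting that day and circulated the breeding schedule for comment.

Most people would likewise pick the day with the most tracer-free neurons. However, such injections predominantly label E13.5 births and miss the E12.5 cohort, which is also non-callosal. IT production can then appear to come first, sending the tamoxifen to the wrong population.

Before breeding, he should saturate the corpus callosum with tracer in birth-dated P5 pups, while temporary IT axons remain, and count labeled neurons contralaterally at P10. He should choose the day from those positive counts, making sure to include E14.5, when much of the deep IT population is born.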